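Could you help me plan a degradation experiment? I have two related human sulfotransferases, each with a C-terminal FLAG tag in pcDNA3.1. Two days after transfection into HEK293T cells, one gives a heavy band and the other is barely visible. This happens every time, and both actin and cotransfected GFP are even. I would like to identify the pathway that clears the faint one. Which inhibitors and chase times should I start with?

The usual first move would be a cycloheximide chase with a proteasome inhibitor, but hold off. A shared vector can restrict one coding sequence far more than its relative, so your gap could disappear in another backbone. Actin, GFP and repeats cannot detect that.

Find a vector with a different 5′ untranslated region by comparing the sequences between promoter and start codon. Transfer both inserts, preserving their FLAG tags and Kozak sequences. Transfect all four constructs in parallel, using at least two DNA preparations each, and blot lysate dilutions so that both enzymes are quantifiable.

For each vector, calculate R = (faint enzyme FLAG/actin) / (strong enzyme FLAG/actin), and compare R across independent experiments. A reproducible shift means relative expression depends on the vector. If R nears one, you may have no special degradation to explain. If the gap survives, measure mRNA and start your chase. How often vectors cause such gaps is unknown, but two new clones will test your case.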